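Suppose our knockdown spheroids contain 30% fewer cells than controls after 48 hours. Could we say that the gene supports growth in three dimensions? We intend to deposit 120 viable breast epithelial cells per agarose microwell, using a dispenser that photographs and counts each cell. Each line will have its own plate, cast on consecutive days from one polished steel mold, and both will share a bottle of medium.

Unequal dispensing is the obvious objection, and your cell-by-cell count disposes of it.

What remains is that each group gets a separately manufactured container. A fragile casting can be scarred differently every time it is released, and scars intercept material on its way down. Equal inputs can then produce unequal collections.

Should the control walls catch 12 cells and the knockdown walls 44, your spheroids would begin with 108 and 76. That gives a 30% deficit with identical growth, and you would blame the gene for a property of the plate.

You therefore couldn't draw the conclusion yet. Cells don't adhere to agarose, yet walls injured by demolding can detain 10–50% of them, most for longer than your experiment, and polishing offers little protection. Those numbers rest on slight evidence, so all you know is that each spheroid starts with 120 or fewer. Put both lines on each casting. Soon after aggregation, scan several wells per line and casting from lip to floor, and subtract the stray cells from 120. Verify a few by counting nuclei, then compare the lines by their fold increase over those measured starting numbers.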